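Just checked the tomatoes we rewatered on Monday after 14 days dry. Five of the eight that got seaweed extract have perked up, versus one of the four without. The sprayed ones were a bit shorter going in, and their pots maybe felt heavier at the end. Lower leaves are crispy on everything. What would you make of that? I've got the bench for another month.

I suspect the sprayed plants simply got less dry. Smaller plants use less water, which fits the heavier pots. The extract might have helped, perhaps by reducing water use, but five of eight versus one of four could easily be chance. The crispy leaves won't recover, so rescore a week after rewatering, looking for new growth.

A month is enough for a cleaner test if you can get fresh transplants now:

1. Pair plants by size and randomly assign extract or water spray, aiming for 12 of each. Don't skimp on controls, since some will recover anyway, and even 12 of each will reveal only a large survival difference. Keep another four of each well watered to reveal effects on growth.
2. Use equal weights of the same mix, and spray during the first week. Then water, drain, cover the surfaces and weigh the pots.
3. Dry them for about two weeks, weighing daily and topping up the faster-drying pots to match the slowest. The amounts lost give you water use too.
4. Rewater once the control plants have stayed wilted for two or three mornings. A week later, score recovery blind and take shoot dry weights, which tell you more than a yes or no count.

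An advantage at matched soil moisture would suggest real tolerance. If it disappears, slower drying probably explains this round. If daily topping up is too much, plant each pair in one tub so they share the same soil.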